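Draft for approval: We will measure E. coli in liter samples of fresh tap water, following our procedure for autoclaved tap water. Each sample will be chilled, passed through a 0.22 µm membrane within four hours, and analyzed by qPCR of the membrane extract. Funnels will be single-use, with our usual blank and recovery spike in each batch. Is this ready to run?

Cross-contamination is the familiar concern, and disposable funnels take care of it.

The move from autoclaved to fresh water recalls a trap in methods that rely on sample chemistry. Lanthanum flocculation can stop concentrating bacteria after that move, probably from inadequate alkalinity, and is much improved by adding 20 mM bicarbonate first. But that failure requires capture by a precipitate. Your membrane holds cells back by size, whatever the alkalinity, so go ahead.

1. Filter each liter as drafted, with no additions.
2. Extract the whole membrane, alongside the blank and spike.
3. Run qPCR and report copies per liter in the usual way.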